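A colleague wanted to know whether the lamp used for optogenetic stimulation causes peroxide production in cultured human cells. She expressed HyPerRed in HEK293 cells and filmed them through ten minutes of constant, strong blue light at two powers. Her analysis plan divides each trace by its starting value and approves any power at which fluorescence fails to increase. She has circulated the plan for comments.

Record the peroxide-insensitive C199S variant identically at both powers before approving either. Normalize both probes to baseline, then divide HyPerRed by the C199S average at each power and time point. A ratio above 1 reveals peroxide as reduced fading.

The present plan could approve a peroxide-producing exposure, because blue light can bleach HyPerRed faster than oxidation brightens it. Traces may stay level for a couple of minutes and then drop, more sharply at higher power, while peroxide builds. That pattern has limited support, from yeast, so she should measure it in her cells.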